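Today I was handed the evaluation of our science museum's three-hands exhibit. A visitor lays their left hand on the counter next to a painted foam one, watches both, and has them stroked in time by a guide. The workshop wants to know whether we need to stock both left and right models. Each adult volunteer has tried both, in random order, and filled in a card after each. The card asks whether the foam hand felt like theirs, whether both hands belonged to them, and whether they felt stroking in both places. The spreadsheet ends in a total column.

My first impulse is to compare totals, but what would I be adding up? The visitor's own hand stays in sight, so stroking may be felt in both places just as readily with the wrong model. What should fall is the feeling that the foam belongs to them. The touch question could contribute noise and hardly any difference, leaving a total that hides a real loss.

I'll therefore score the three questions separately and commit now to "felt like mine" as the deciding one. For each visitor I'll take the left-model rating minus the right-model rating, then run a paired t-test and report the mean difference with its confidence interval. Touch gets its own secondary analysis.

Can I tell the workshop that side matters more for ownership than for touch? For that I must subtract each visitor's touch difference from their ownership difference and test the result against zero.

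I shouldn't promise that touch is identical. Support for that is slim, and I would need an equivalence test, with bounds chosen before looking.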